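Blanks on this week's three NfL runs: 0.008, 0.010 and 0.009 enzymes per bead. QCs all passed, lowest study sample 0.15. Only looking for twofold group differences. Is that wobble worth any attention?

No, that's normal run-to-run variation. Your lowest sample is fifteen times your highest blank, and the whole 0.002 spread is only about 1% of that sample's signal, which is negligible against a twofold difference. With the QCs passing, keep all three runs and carry on.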